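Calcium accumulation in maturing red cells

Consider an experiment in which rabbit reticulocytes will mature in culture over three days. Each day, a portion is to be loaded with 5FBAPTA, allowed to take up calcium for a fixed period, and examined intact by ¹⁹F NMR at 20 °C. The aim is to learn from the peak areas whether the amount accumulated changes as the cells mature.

Cool spectra may mislead here. In human erythrocytes, calcium entry yields a broad 7.3 ppm resonance, thought to be hemoglobin-associated complex, detectable at 37 °C but not 20 °C. Two-peak integration of warm lysates omits approximately one third of the calcium-dependent signal. Adding this resonance to the bound area is defensible, without being demonstrably closer to true calcium content. Rabbit cells could behave likewise. Unless a calcium-loaded rabbit lysate examined at both temperatures shows two peaks to be adequate, wash and lyse each day's sample, record at 37 °C, and divide both bound areas by the three-peak total.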